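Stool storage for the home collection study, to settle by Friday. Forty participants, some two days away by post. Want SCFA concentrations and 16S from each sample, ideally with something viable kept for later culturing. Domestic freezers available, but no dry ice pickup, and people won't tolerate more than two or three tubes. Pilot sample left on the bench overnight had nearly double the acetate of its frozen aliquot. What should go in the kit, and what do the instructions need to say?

I'd send two tubes, preserving the measurement sample immediately, since your pilot's extra acetate suggests continued fermentation.

- For SCFAs and 16S, use a preweighed tube containing 5 mL of 95% ethanol and a 1 g scoop. Reweigh on arrival. If your carrier refuses ethanol, consider OMNIgene GUT, after validating SCFA recovery.
- For culturing, use anaerobic transport medium. On arrival, freeze anaerobically in 15% glycerol at -80°C, expecting some losses.

Include a collection sheet, gloves, a gel pack and insulated, compliant packaging. The instructions should say:

- Freeze only the gel pack, since thawing harms viability.
- Avoid urine and toilet water, fill both tubes within 15 minutes, and shake the ethanol tube hard, away from flames.
- Record the time and post that day, Monday to Wednesday.

Before ordering, compare three mock shipments with immediately frozen aliquots.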